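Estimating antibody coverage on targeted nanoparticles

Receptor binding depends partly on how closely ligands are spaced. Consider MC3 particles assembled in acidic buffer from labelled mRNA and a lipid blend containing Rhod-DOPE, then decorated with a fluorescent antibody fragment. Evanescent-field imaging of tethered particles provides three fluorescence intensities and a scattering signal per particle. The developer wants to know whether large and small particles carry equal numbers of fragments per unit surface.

The answer depends chiefly on the denominator. Dividing antibody signal by rhodamine seems natural, since phospholipids are pictured in the shell. Yet Rhod-DOPE included before mixing should be expected to scale with volume. The likely reason is that this anionic lipid, like RNA, is gathered into the core by ionizable lipid that is positively charged in acid.

At constant coverage, antibody/rhodamine therefore varies as r²/r³, or 1/r. A particle of twice the radius appears half as densely coated. Instead, divide antibody signal by an independently measured r², by the signal of a labelled PEG-lipid, or by rhodamine intensity raised to 2/b, where b is the dye's size exponent.

To find b, first measure scattering across 0–30% iodixanol, using silica beads of known size as the reference. Fit radius and refractive index with a Rayleigh–Gans–Debye model, keeping only good fits in the range where scattering increases with radius. Both scattering and fluorescence need correction for the decaying field. For fluorescence, the divisor is the particle average of exp(−z/d), with height z and intensity decay length d.

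Next, separate out the particles lacking mRNA and regress log intensity on log radius in every channel. Expect b near 3, which makes rhodamine^(2/3) the proxy for area. An antibody slope near 2 indicates constant coverage. For any channel with slope a, its ratio to rhodamine changes between sizes by (r₂/r₁)^(a−b), so mRNA/rhodamine should be almost flat.

Finally, plot log rhodamine against log mRNA signal. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label, largely regardless of sizing error. A companion batch with labelled PEG-lipid should recover area scaling.

These checks matter because support comes only from MC3 formulations with median radii of roughly 70–80 nm, and neither the dye's location nor the mechanism has been shown directly. Other dyes and labels added after formulation need their own calibration.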